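A hasty reader of day-two measurements would throw away a perfectly good mouse stem-cell model of the blood-brain barrier. Many human models have sealed by then, but the mouse layer, for reasons still unknown, stays leaky until about a week.

The same reader would abandon Yoda1, a drug that makes red cells lose water, after an uneventful hour in culture medium. It acts in minutes in calcium-rich saline but needs about six hours in medium, probably owing to lower calcium. Expectations formed on a speedy system cause both misjudgments.

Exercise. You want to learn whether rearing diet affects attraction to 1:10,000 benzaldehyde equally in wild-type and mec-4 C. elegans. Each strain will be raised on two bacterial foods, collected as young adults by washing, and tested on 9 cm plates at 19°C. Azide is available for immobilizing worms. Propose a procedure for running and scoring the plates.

Solution. One procedure must serve subjects that may not be ready at the same moment. If it follows the quickest, the others' capacity will be underrated. The mec-4 worms correspond to the mouse layer and the cells in medium, since washing leaves them clumped for around 15 minutes. Immediate odor would probably lower their scores and distort the comparison of diet effects.

There is one difference: a barrier can be tested next week, but a volatile gradient will not keep. Neither postponing the count alone nor excluding worms at the origin compensates for starting late.

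Let all four groups disperse for 15 minutes with no odorant or azide, and verify that they have. Apply 1 µL each of odorant and solvent on opposite sides, and 5 minutes later add 1 µL of 1 M azide to both. After a common interval of more than 2 hours, calculate (odor − control)/(odor + control), using only worms trapped at the spots.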